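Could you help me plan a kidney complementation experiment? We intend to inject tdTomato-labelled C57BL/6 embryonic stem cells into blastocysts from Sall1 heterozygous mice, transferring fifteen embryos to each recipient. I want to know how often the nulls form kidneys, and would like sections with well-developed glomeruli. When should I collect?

Collecting late gives the best anatomy, but it can hide a success if the successful embryos die first. That is the trouble with rat donors. They rescue Osr1-null mouse kidneys only at about 30–40% tail chimerism or above, a load that embryos reportedly cannot carry beyond E14.5, so those litters are taken at E13.5.

The conflict requires a large contribution from another species. Your C57BL/6 cells are mouse cells going into mice, and that deadline does not apply to them.

Collect just before birth, at E18.5, when glomeruli are easy to see. Genotype sorted, unlabelled host cells, count kidneys in the null chimeras, and section them as you normally would.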